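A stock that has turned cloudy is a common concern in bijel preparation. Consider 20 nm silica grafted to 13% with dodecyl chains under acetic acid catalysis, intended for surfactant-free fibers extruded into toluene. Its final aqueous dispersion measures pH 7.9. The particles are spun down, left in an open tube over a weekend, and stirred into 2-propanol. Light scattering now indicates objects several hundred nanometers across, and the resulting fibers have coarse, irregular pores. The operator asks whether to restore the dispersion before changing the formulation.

Restoring the dispersion is the right response. Drying presses silica particles into aggregates that stirring may not separate, and a given mass of aggregates covers much less interface than the same mass of individual particles.

Coarse pores can also arise from well-dispersed silica when it enters the alcohol from water near pH 3, as it does after acid-catalyzed grafting and three plain washes. This batch left water at pH 7.9, which suits its coverage. Residual acidity is therefore not the cause, and no additional base is needed.

Sonicate the stock with cooling and measure the size again on a diluted sample. If it returns to near the primary size, use it. If large aggregates persist, prepare a fresh batch by the same route and keep the pellet wet throughout. Centrifuge and redisperse it twice in 2-propanol, finishing at 30–40 wt% solids.

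Make the usual near-critical precursor with 16 wt% particles and extrude it under unchanged conditions. Judge the repair across the whole fiber by confocal microscopy, since a fine rim can conceal a coarse core.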